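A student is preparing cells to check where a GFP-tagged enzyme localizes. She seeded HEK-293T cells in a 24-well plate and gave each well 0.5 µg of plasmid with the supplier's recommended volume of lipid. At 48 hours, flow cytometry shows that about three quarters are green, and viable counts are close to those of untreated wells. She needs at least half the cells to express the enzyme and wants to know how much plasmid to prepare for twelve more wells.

Start from what makes a cell green. It must take up plasmid and then express it, so:

Positive fraction = P(uptake) × P(expression given uptake).

More DNA tends to raise the first factor until delivery saturates. In cells with strong innate DNA sensing, such as PC-3, it probably also lowers the second by provoking defenses that suppress expression. The product can then peak far below the standard dose. That is when to titrate DNA down tenfold or more, at fixed lipid volume and without carrier.

These cells, however, are HEK-293T, which barely express cGAS, STING or IFI16. The sensing that would pull down the second factor is essentially absent, so there is little reason to expect a deep cut in DNA to raise the product. Viability is good, and the positive fraction already exceeds her requirement.

She should therefore keep the usual recipe. Twelve wells need 12 × 0.5 = 6 µg of plasmid, or 6.6 µg with a 10% pipetting allowance, mixed with lipid at the supplier's ratio.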